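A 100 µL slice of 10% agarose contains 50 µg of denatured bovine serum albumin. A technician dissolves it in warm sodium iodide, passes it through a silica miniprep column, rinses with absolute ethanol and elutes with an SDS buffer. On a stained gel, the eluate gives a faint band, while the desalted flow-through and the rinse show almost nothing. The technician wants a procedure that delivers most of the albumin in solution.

Begin with a mass balance, in which input equals flow-through plus rinse plus eluate plus whatever remains on the column. The first three fractions are small here, so the remainder must be large. The albumin apparently bound and failed to elute, and stronger binding cannot help much.

Next, ask when it became stuck. Heating may oxidize protein into crosslinked aggregates. That mechanism is inferred, but it fits the practical rule that a thiol present during melting greatly improves recovery, whereas a thiol only in the eluent is insufficient. The central requirement is therefore about 1% fresh DTT or β-mercaptoethanol before any heat.

The other steps follow from keeping each remaining loss small.

1. Binding works well in 5 M NaI with 1 M NaCl. One gel volume, 10 volumes of 7.5 M NaI and 4 volumes of 3.75 M NaCl make 15 volumes at those concentrations. Here, add 1 mL and 400 µL respectively.
2. Agarose becomes 10%/15, or about 0.67%. This is near the preferred 0.6% and below 0.8%, beyond which yield drops.
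3. The 1.5 mL mixture needs 15 mg of DTT, added now.
4. Set the pH just below 5, although this chiefly helps proteins under about 25 kDa.
5. Stop heating as soon as the gel dissolves, and spin it through in portions.
6. Water and 70% ethanol remove bound protein, so rinse with absolute ethanol.
7. Water or Tris alone cannot release protein after that rinse, so elute with 0.1% SDS in 20 mM Tris at pH 8.

The same balance tests the reasoning. Process known amounts with and without DTT, and run equal proportions of input, desalted flow-through, rinse and eluate against an input dilution series. The eluate should strengthen while the flow-through barely changes. This route requires agarose, since ordinary polyacrylamide will not dissolve, and it sacrifices native activity and disulfide bonds.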